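When does a blank binding assay leave the question open?

On blots of intact membrane channels, an antibody can miss a mutant's fully assembled form while detecting a smaller one. Neighbouring subunits may conceal its binding sites, although disrupted sites or a scarce complex could also explain the gap.

In lipid overlay assays, a protein is offered lipids spotted on a membrane. Coating that membrane with blocking protein beforehand can erase real binding, possibly because the bulky blocker sits over the small lipid heads.

Both readouts depend on access as well as amount.

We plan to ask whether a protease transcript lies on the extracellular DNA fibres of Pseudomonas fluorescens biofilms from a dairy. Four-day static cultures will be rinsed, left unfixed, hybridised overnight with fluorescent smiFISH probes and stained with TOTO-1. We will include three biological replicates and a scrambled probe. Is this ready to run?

The target is being sought inside a complex, where its partner could keep the detector out.

| Case | Target | Possible cover | False reading |
|---|---|---|---|
| Blot | Antibody site | Adjacent subunits | No assembly |
| Overlay | Lipid head | Blocker | No interaction |
| Biofilm | RNA bases | Fibre DNA | No matrix transcript |

The scrambled probe cannot reveal this error, since it should be dark anyway. And unlike a blocker, the DNA is there from the start, so reordering the additions won't help.

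In Pseudomonas aeruginosa, fibre DNA shields matrix mRNA, and partial digestion with 0.05–0.1 mg/mL DNase I exposes it while leaving fibres visible. For P. fluorescens this is a suspicion, which needs a pilot before the main run. Treat matched samples with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme for 30 minutes at 37°C, then rinse and hybridise. If shielding matters, specific signal should rise while equally digested scrambled controls stay dark. Adopt the mildest treatment that gives clear labelling on continuous fibres.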